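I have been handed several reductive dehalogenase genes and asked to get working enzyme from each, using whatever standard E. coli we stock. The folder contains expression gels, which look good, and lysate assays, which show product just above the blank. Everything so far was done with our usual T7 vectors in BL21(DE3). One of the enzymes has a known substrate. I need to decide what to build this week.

These proteins are inactive without their cobalamin and iron-sulfur clusters, so good gels cannot choose my host. I'll start with trc in DH5α, which may well beat BL21(DE3) before any help with B12 import. I'll also include high-copy pRSFDuet carrying btuCEDFB. My instinct is to omit it where there is no T7 polymerase, but that could cost me about half my loading and activity. Since support for this comes from very few enzymes, I'll test our known one first, matching plasmids between hosts, including an empty helper, and normalizing product to cell mass.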